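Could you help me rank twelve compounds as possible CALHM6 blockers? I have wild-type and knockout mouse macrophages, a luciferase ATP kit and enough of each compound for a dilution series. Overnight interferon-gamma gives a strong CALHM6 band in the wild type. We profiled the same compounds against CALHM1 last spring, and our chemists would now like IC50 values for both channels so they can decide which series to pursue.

Your band shows total CALHM6, much of which is probably inside the cell awaiting recruitment to the surface. The short calcium-free pulse used for CALHM1 gives no detectable CALHM6-dependent release, so reusing it would leave you fitting curves to background.

Establish a signal first. Seed resting cells of both genotypes at 150,000 per well in 48-well plates. In regular medium with its calcium intact, add 50 µg/ml poly(I:C) and 100 ng/ml LPS along with 1 mM ARL 67156 to preserve the escaping ATP. Baseline wells get ARL 67156 without stimuli. Leave everything for three hours at 37°C, then read the supernatants.

At each dose, calculate D as the wild-type rise over baseline minus the knockout rise. Percent inhibition is 100 × (1 − D with compound / D with vehicle). Expect a window of only nanomolar size, and confirm that it is reproducible before fitting IC50 values.

Check each compound for LDH leakage and luciferase interference. Even a clean hit could act on CALHM6 induction or trafficking, so this ranking cannot establish pore block.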